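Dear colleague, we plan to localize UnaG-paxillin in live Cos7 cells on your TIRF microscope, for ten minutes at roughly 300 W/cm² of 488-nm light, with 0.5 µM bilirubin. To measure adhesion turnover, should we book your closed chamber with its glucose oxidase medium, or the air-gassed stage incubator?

Even a thin illuminated layer undergoes photochemistry, and plentiful oxygen there can cut flashes short and probably harm nearby structures. Your adhesions sit in that layer. With air, I suspect you would miss molecules and underestimate turnover.

Book the closed chamber. UnaG needs photo-oxidation to turn off, yet still blinks with scavenger and bilirubin, staying on about five times longer and emitting more photons. Under epi-illumination, this also lets Cos7 cells survive over three hours after your dose. TIRF needs its own check.

Bring phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8. We will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and bilirubin at the microscope, then check that illuminated cells keep moving like unilluminated ones for several hours.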